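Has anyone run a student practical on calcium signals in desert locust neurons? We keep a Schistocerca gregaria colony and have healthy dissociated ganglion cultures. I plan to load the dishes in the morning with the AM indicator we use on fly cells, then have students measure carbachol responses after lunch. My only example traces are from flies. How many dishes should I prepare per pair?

The hours between loading and imaging are what catch my eye. Cultured neurons of the migratory locust rapidly sequester and extrude several common AM dyes. If yours do likewise, students could see almost nothing however many dishes you prepare. The evidence is qualitative and comes from a different locust, so rehearse before deciding.

Test your fly dye beside Cal-520 AM. For the latter, rinse for 10 minutes in L15 plus 10 mM HEPES at pH 7.3, then incubate in that medium with 8 µM dye for 90 minutes at 30 °C. Look for an even glow, because speckles suggest trapping and dimming in the dark suggests loss.

Add 5 µM calcimycin to some dishes straight after loading and to others when the class would end. This ionophore bypasses receptors, so a poor signal points to the dye. Even Cal-520 is only known to last tens of minutes in migratory locust cultures, so you may need to load just before class. Once a dye passes, allow each pair one dish per recording and a spare.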